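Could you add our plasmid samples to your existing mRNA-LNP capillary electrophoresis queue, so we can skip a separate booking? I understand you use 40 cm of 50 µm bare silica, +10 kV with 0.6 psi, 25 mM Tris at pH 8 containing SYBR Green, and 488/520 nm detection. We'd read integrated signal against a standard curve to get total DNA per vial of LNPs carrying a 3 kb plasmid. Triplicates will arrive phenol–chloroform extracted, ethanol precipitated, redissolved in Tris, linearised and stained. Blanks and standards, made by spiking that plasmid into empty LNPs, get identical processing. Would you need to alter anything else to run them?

The capillary contains no sieving polymer, so long nucleic acids will travel at nearly the same mobility whatever their length. That would defeat a sizing or topology measurement, but for total DNA a single band is just what I want. The mRNA method works because electroosmotic flow in bare silica at pH 8, helped by the pressure, carries a polyanion to the detector against its own migration. A 3 kb duplex has broadly similar free-solution mobility, and the same flow will carry it. By my rough estimate, 0.6 psi alone nearly cancels its backward movement at 10 kV, so I see no reason to touch either setting.

Detection should transfer too. SYBR Green stains double-stranded DNA well and suits 488/520 nm. Its brightness will differ from that on mRNA, but the curve is made from the plasmid itself, so no RNA response factor enters the result. Supercoiling could change dye uptake between samples and standards, except that both are linearised.

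I would worry more about intact particles, where lipid can keep dye away from the cargo and stick to the capillary wall. These samples will have been extracted and precipitated, however, so I am injecting purified DNA in Tris. Some may be lost along the way, including through association with ionisable lipid, but the standards meet the same lipids and undergo the same steps. Spiked plasmid does start outside the particles, yet phenol–chloroform dissolves them, leaving little reason for that starting position to matter. Residual salt and lipid background are likewise shared with the standards and blanks, and the triplicates will show the scatter.

As for the rest of the queue, plasmid preparations can carry RNase, but the organic extraction strips out protein, and the restriction enzyme added afterwards targets DNA. Nor should DNA cling to negatively charged silica enough to need more than the usual rinses.

I don't need to alter anything. Send the samples, blanks and standards as described, and I'll add them to the queue on the existing method.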